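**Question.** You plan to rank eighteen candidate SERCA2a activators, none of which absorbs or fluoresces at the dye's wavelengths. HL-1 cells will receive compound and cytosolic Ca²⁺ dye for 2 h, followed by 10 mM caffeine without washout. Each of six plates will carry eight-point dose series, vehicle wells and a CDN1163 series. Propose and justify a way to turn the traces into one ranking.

**Model answer.** Optical interference is the usual concern in a fluorescence screen, but these candidates are invisible at the relevant wavelengths.

The harder matter is choosing a common yardstick for several plates. An established active compound is tempting, yet dividing by its response assumes that the whole response comes from the intended action. Any side activity gets built into every score.

The tempting yardstick here is CDN1163. The caffeine peak reports stored Ca²⁺, whereas the decay mainly reports extrusion. A reference that hindered extrusion would exaggerate area and late fluorescence, and perhaps the peak, making selective candidates seem weak.

It happens that CDN1163, besides raising the peak, lengthens half-decay dose-dependently from about 3 s to about 50 s. Other activators can raise the peak while remaining at 3–5 s. The slowing therefore looks like a separate action, possibly on the Na⁺/Ca²⁺ exchanger. CDN1163 can confirm that each plate responds, but should not define 100%.

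Record 10 s of baseline and sample at least every 2 s for two to three minutes. Take ΔF as peak minus baseline, and score each well as 100 × ΔF / mean same-plate vehicle ΔF. For every well, also find the time from the peak to baseline + ΔF/2. Flag values above twice vehicle, an unvalidated cutoff to be adjusted to replicate scatter. Rank by maximal amplitude and EC₅₀ at unflagged doses, giving an EC₅₀ only where there is a plateau.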